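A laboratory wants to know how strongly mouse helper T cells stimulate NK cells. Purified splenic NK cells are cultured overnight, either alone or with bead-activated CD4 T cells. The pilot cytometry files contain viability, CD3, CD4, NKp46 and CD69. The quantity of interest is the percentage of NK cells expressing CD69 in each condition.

Start with what happens in the well. An NK cell touching an activated T cell can collect CD3, and co-cultured NK cells may also become CD4-dim. Suppose a CD3−CD4− gate consequently rejects a fraction f of them. If R and E are the CD69-positive percentages among retained and excluded NK cells, then:

True percentage = (1 − f)R + fE.

The gate reports only R, so subtraction gives:

Error = f(R − E).

Without T cells, f is near zero. With them, f grows, and E probably exceeds R because contact also activates. The error would then be negative in the mixed wells alone, shrinking the apparent response.

Removing it requires an identity fixed before contact. Label purity-checked NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and divide them between conditions. Score CD69 among all live, single, CFSE-positive cells, confirming NKp46 and accepting CD3 or dim CD4.

The premise rests on limited human evidence, so measure f, R and E within your labelled mouse cells.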